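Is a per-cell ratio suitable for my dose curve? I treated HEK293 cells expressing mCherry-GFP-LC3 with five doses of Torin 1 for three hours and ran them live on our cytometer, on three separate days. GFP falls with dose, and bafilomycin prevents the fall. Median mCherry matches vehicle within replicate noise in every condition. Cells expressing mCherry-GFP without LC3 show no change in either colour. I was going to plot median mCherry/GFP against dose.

Data like these arise when reporter reaches acidic lysosomes, which quench GFP, before much mCherry has been digested. Ratios mislead when mCherry falls too, because division cancels the shared loss. Each colour then needs its own score, corrected against the line without LC3.

Your mCherry is stable throughout, so go ahead. Divide mCherry by GFP in each cell, which reduces expression noise, and plot the well medians relative to vehicle as a measure of lysosomal delivery. Labs differ on how soon mCherry declines, so recheck it if you extend the treatment.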